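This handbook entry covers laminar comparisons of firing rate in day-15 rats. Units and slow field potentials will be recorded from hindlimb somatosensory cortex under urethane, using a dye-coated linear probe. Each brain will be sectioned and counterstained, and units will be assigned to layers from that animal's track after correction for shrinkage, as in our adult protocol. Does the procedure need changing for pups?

Pups get mislabelled when the delta reversal is taken to mark layers II–III, since at this age it lies in IV–V. Here the labels come directly from anatomy, so that shift cannot affect them.

1. Reconstruct each dye track, because insertions differ between animals.
2. Correct for shrinkage, so that section distances match probe distances.
3. Draw boundaries from the counterstain, which shows that pup's own layers.
4. Give each unit the layer of its largest-amplitude contact, which is normally nearest the cell.

Follow the adult protocol unchanged.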